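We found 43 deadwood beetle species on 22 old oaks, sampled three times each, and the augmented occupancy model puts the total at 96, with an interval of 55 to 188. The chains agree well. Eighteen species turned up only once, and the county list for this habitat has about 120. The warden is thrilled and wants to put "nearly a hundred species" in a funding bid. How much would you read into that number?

I wouldn't read much into 96 itself. You have good evidence that the oaks hold more than 43 species, but little about how many more. Agreement between chains only suggests that the computation worked. When more than roughly 15 to 20% of species are missed, as seems likely here, these models often converge well yet give wide, inflated estimates.

With 18 species seen once, the model is extrapolating from an assumed distribution of rarity and detectability, and your data can barely distinguish a few missed species from a great many. The upper limit of 188, against a county list of about 120, suggests those assumptions are doing much of the work. County lists are incomplete, but even 96 would put the equivalent of 80% of that list on 22 trees.

Before quoting an estimate, plot the posterior for the total. It will be skewed, so if 96 is the mean, the median is probably lower. If draws pile up at the augmentation ceiling, that limit is influencing the answer. Very vague priors worsen inflation, so try normal priors with an SD near 2.25 on the logit community means and Beta(0.001, 1) on the inclusion probability. Then refit with a prior that makes totals above 120 unlikely, and with a couple of reasonable priors on the variation among species. If the median moves by tens of species, don't headline it.

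For a quick comparison, calculate Chao2 with visits pooled by tree. If your 18 are the only species confined to one tree, and six to ten occur on exactly two, it gives about 60 to 70, best read as a lower bound.

For the bid, I'd offer the warden: "Surveys of 22 old oaks recorded 43 deadwood beetle species, and analysis suggests at least 55 are present, possibly many more." Check that the lower figure survives the refits. Naming any scarce or threatened species will probably impress funders more than the total, and the uncertainty makes a good case for funding further surveys with different methods and seasons.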